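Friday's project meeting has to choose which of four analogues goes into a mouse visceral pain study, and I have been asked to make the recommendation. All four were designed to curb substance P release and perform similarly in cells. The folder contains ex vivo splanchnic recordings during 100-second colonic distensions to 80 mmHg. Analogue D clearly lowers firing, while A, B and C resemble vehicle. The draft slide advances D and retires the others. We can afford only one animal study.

I cannot choose from these recordings. Firing during a distension that short has no measurable dependence on substance P, so a selective release inhibitor should resemble vehicle. A, B and C may be doing exactly what we designed them to do. D's effect suggests an action on transduction or excitability, and the slide could be rewarding an off-target property.

The ranking needs a prolonged, high-pressure stimulus, in which about a third of the response is peptide dependent. On Friday I will propose the following work.

1. I will add 10 µM atropine and 10 µM nifedipine, then pilot a 1 mL/h infusion. I will settle on one rate that reaches 120 mmHg in about 10 minutes.
2. Every preparation will undergo two ramps to just 40 mmHg, providing a stable reference while limiting early release.
3. Each will then be pretreated with one analogue, vehicle or 10 µM aprepitant, and remain exposed during one ramp to 120 mmHg.
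4. I will convert the data to 100 × (firing − resting firing) / (second reference's peak increase), and compare pressure-response areas with vehicle.
5. I will require a reduction with aprepitant before retiring anything. Otherwise we have not shown that the assay engages substance P.

The candidate to advance should approach aprepitant's effect while sparing brief responses and compliance. Much greater suppression would make me suspect an additional mechanism. If two are close, I will check that they prevent TRPA1 agonist sensitisation of a brief ramp and lower bath substance P, protected by thiorphan and captopril at 10 µM each.

I will tell the team that this assay is only lightly validated and uses pressures above the physiological range. It can identify a candidate that behaves as intended, but pain relief will still need to be shown in the animals. Until then, all four analogues stay in contention.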